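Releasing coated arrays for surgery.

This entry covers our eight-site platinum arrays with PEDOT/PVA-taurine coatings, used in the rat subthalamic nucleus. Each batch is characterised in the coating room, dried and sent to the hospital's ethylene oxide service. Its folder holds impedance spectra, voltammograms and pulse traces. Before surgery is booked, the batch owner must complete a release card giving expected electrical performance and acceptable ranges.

1. Confirm that the initial readings followed 24 hours in buffered saline, so that hydration is comparable.
2. Keep those readings off the card. Expect drying and sterilisation to leave a lower charge injection limit.
3. **Retest the same arrays after sterilisation, aeration and full rehydration.** Always include pulsing, since storage capacity can initially conceal the decline.
4. Use charge-balanced biphasic pulses with 100-microsecond phases. Deduct the access voltage from the cathodic end voltage to remove the resistive contribution. At −0.6 V against Ag/AgCl, record current times phase width over geometric area.
5. Calculate after-to-before ratios from array means, alongside controls that were only dried and rehydrated. The effect rests on little evidence, and its size and cause remain uncertain.
6. Fill in the card from the sterilised results, because these describe what the surgeon receives. Use them as the reference for agarose insertion checks too.
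7. Examine the coating for lifting, which good readings cannot exclude.
8. Request a polarisation check after implantation at the planned pulse width, because tissue behaves differently from saline.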